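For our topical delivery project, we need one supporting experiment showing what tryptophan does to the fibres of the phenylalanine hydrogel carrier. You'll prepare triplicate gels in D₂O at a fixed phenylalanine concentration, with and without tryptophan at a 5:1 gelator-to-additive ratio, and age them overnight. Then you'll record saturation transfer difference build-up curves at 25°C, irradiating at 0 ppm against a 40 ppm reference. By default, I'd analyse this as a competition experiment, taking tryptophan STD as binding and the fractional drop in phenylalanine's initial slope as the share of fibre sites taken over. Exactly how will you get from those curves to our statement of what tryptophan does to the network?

I would first calculate STD as the difference intensity divided by the reference intensity, fit each build-up to a saturating exponential, and multiply the plateau by the rate constant to get the initial slope. That largely removes relaxation bias. Irradiation at 0 ppm should saturate the broad fibre resonances while missing both amino acids' sharp signals, and 40 ppm is safely off resonance. Their aromatic signals partly overlap, but I can use resolved peaks.

The harder step is turning a slope into occupancy. Competition assumes the same amount of receptor and free reporter ligand in both samples. Here phenylalanine is both: the rigid fibres are invisible in the solution spectrum, and I observe the dissolved molecules exchanging with them. Fixing total phenylalanine does not fix that split.

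If tryptophan hinders assembly, there will be less fibre to supply saturation and more dissolved phenylalanine in my reference intensity. Both lower the slope without any sites being taken over. One tryptophan per five phenylalanines, present during gelation, is ample to make that plausible. Triplicates and equal ageing would reproduce the effect, and tryptophan could still show STD by contacting the remaining fibres. Competition and partial dissolution could thus give the same curves while meaning quite different things for a carrier.

I can measure the split in the same tubes, so I will add a fully relaxed quantitative proton spectrum against a calibrated external reference, subtracting dissolved from total material for each amino acid. More dissolved phenylalanine would mean that tryptophan reduces the amount of network. An unchanged pool with a lower slope would point to altered surface interactions, although thicker fibres or different exchange rates could do that as well as displacement.

The risk of mistaking fibre loss for competition is too large for me to report a share of sites occupied. I will state how much tryptophan changes the fraction of phenylalanine in the network, and use STD as evidence of whether tryptophan reversibly contacts the fibres.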